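Read hastily, similar survival in resting and dividing cultures says that rest gives little protection from stress. But many cells labelled as dividing beforehand enter rest once stressed, and their better survival props up that group's average. Following individual lineages separates them.

My other reading concerns DLC1, which blocks activation of the signalling protein Rho at a cell's bottom membrane. Whole-cell assays miss this because active Rho elsewhere dominates. In both, I notice, the category measured is broader than the thing that responds.

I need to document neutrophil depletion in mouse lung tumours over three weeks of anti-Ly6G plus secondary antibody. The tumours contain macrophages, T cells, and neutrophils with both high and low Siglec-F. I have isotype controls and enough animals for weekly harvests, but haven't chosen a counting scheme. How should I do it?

"Neutrophils" is another broad category, and averaging across one makes a sharp, restricted effect look weak and widespread. Surviving cells would prop up my count, as the newly resting cells prop up survival. I could record partial depletion of everything when one subset had vanished, and misidentify what the experiment tested. I can't follow lineages in harvested tumours, so I'll need marker-defined snapshots.

In the nose, this regimen can deplete Siglec-F+ cells more consistently than Siglec-F− cells, by an unknown mechanism. Labs report mixed results, and tumours may differ, so I must measure the direction myself. I'll exclude blood cells with intravenous anti-CD45, stain Ly6G intracellularly to get around masking, and split by Siglec-F. For days 7, 14 and 21, I'll tabulate each subset's percentage and absolute count beside its matched control.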